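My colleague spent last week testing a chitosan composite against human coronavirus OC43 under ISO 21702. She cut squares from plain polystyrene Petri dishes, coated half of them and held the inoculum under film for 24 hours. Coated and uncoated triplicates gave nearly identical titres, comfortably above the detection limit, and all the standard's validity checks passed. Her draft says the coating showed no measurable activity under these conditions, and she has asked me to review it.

Her conclusion is sound. A near-zero reduction misleads when the bare substrate itself removes much of the infectious virus, as stainless-steel filter can with OC43 during long wet contact. Such cases need a time-matched inert control and a retest under conditions where the substrate is inactive. Her squares are plain dish plastic, however, so the uncoated set already is that inert control, and it left ample virus to reveal an effect. She should report the usual difference in mean log₁₀ titre, uncoated minus coated, and submit the draft without further testing.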